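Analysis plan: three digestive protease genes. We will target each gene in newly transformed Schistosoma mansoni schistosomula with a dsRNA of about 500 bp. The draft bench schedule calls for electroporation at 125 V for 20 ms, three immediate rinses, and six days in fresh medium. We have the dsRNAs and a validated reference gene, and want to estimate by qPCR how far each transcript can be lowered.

The usual approach treats the pulse as the loading step, but rinsing then removes the main source of silencing. These larvae respond chiefly to continued soaking, probably because they start swallowing dsRNA almost at once. Our draft would lower gut transcripts by 15% at best, whereas soaking alone should exceed 75%.

We will therefore omit the pulse and keep about 400 worms for six days in 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml dsRNA. Each batch will include an irrelevant-dsRNA control. Primers will lie outside the dsRNA region so that leftover template cannot mask silencing.

For each batch, ΔCt is target Ct minus reference Ct. We will average the treated-minus-control differences to obtain d and report knockdown as 1 − 2^(−d). Their pilot standard deviation, s, sets replication at about 8(s/d)² + 2 independent batches.

Laboratories have had mixed results with delivery, so our pilot will also run the original schedule beside soaking before we commit.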